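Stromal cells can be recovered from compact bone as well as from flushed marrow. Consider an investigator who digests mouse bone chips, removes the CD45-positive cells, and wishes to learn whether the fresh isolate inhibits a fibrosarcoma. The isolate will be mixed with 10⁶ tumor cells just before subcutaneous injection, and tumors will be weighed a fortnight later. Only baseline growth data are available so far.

Custom suggests starting with equal numbers and escalating after a failure, but extra stroma can erase inhibition. With fresh marrow cells, an effect that is distinct at one stromal cell per ten tumor cells may be weak at equality and missing at twofold excess. Begin instead with 10⁵ stromal cells, and answer any high-dose failure by reducing the stroma while holding tumor cells constant. Evidence across laboratories is mixed, and bone isolates may differ, so test the pattern directly at ratios of 0, 0.1, 1, and 2.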